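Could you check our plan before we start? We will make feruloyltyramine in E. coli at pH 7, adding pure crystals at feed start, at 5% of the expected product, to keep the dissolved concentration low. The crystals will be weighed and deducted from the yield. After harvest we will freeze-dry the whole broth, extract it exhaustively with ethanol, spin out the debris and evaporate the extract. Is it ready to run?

Most people would ask whether the added crystals inflate your yield, but you are deducting them.

What caught my eye is that you are supplying growth surfaces to a precipitating culture. Doing so may divide the solid among many small particles, which matters wherever liquid must later drain through them. That is probably why seeded feruloyltyramine broths clog coarse glass filters, and why people who harvest that way should let the product nucleate by itself and filter it fresh.

Your process never forms a filter cake. The water leaves by sublimation and the product leaves in solution, so fine particles have nothing to block. Go ahead as written, adding the 5% dose as the feed begins. Expect dissolved product to stay below about 0.4 mM, with a passing dip in respiration and no gain in titer.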